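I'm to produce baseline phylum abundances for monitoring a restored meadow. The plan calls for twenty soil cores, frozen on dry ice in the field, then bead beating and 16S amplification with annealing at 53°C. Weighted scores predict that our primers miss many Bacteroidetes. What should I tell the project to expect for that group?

Most people would ask about growth during transport, but freezing on site deals with that. What catches my eye is that each figure will be a fraction of whatever we recover. When recovery varies among targets, those detected best absorb the others' share. Malaria probes in tissue show this: they can miss parasites, possibly because of RNA folding, and dividing by the summed counts flatters the better-detected species.

I don't know who the better-detected party is in this meadow. Bacteroidetes need only amplify above the local average, which mild annealing might allow. Promising an undercount could therefore disguise an inflated baseline.

I'll say that they could read high or low, because poor predicted coverage can accompany overrepresentation. I'll compare the weighted scores with unweighted mismatch totals, which may predict reads better. Then I'll run qPCR for all bacteria, Bacteroidetes and the dominant groups on the sequenced extracts, and report any excess or shortfall in read share that exceeds replicate variation.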